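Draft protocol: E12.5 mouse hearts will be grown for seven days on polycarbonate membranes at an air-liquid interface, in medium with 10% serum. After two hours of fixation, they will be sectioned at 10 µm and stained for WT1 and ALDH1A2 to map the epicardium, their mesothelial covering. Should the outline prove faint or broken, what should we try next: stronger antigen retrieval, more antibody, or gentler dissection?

Comments: All three options presume that an organ kept in a dish ought to stain like one just removed. Yet markers can become poor guides during culture, sometimes with their cell type still present. Troubleshooting then chases a pattern that even well-handled samples don't have.

With these hearts, you might discard sound cultures, blame the dissector, or raise the antibody concentration until background passes for epicardium.

Embryonic mouse lungs give reason for caution. After about a week of similar culture, neither WT1 nor ALDH1A2 dependably marks their surface, even in controls, although smooth muscle markers hold up. The cause is unknown, and the heart may differ, so find out before optimising:

1. Process uncultured embryonic hearts and several independent day-seven controls identically, and stain them together.
2. If the uncultured hearts also stain badly, work on fixation, retrieval and antibody concentration.
3. If only the explants fail, suspect a culture effect, and sample from explantation onwards to look for a period when the markers hold.
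4. If day seven is essential, validate an independent epicardial lineage label.
5. Until a method passes on blinded controls, record the epicardium as not assessable, and don't score gaps as damage.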